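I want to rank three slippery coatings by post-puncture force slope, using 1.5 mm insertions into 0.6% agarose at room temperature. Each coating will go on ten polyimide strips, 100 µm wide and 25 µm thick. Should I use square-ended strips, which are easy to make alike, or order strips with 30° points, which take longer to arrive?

You want to learn about the sides of an object from a force that also includes its front. Whenever something penetrates a soft material, the sensor adds sliding resistance to the effort of making room. If the front pushes material ahead instead of parting it, that effort can grow with travel, just as drag does.

A square end presents a 100 µm edge to the gel. Its resistance could swamp the differences between your coatings, making a good one look ordinary. A coating might also alter how the gel breaks, and get credit for slipperiness that it lacks.

Order the points. At this depth, thin, sharp polyimide tends to advance a straight crack with little change in force, whereas flat ends produce conical cracks and compress the gel, with slopes that can be tens of times greater. Sharp probes don't behave alike in every lab, so confirm this in your gel.

Film bare strips and each coated type with the crack stain DiI, at 2 mg/mL in ethanol, and sort the trials by crack shape before averaging. Record the pull needed to withdraw each strip as a separate indication of friction or adhesion. Credit a lower slope to reduced friction only when the cracks match and the withdrawal force falls too.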